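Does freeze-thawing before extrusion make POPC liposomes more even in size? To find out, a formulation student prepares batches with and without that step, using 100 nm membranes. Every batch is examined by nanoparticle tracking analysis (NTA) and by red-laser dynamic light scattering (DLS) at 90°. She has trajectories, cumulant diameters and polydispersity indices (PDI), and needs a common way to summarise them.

Begin with one trajectory. Its mean squared displacement estimates diffusion, and hence diameter, but a short path gives a noisy estimate. The observed displacement histogram is thus a mixture, H = ΣNᵢKᵢ, where Kᵢ is the pattern expected for diameter dᵢ. Recover the counts Nᵢ by maximum-likelihood iteration, beginning with equal values and finishing when the histogram's chi-squared shifts by less than 1%.

Next, PDI expresses a variance relative to a squared mean. Its counterpart from the counts is

RV = ΣNᵢ(dᵢ − m)²/(m²ΣNᵢ), where m = ΣNᵢdᵢ/ΣNᵢ.

Theory seems to demand one more step, weighting each bin by its thin-shell brightness. Omit that step. Small liposomes scatter weakly, and those near 350 nm send almost nothing to this detector, so the sizes that reveal unevenness fade away. Expect conversion to give only about three-fifths of PDI and no better match in diameter.

For each treatment, tabulate number-weighted m and RV beside the intensity-weighted diameter and PDI, and see whether both widths fall across replicates. The pairing is empirical and cannot establish the true width.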